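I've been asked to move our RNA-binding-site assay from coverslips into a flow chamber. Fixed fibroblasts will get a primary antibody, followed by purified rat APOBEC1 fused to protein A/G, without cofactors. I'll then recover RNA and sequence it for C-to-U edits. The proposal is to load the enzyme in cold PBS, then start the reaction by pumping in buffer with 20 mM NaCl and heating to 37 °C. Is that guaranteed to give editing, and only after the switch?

No, I can't promise either part, though I do want the switch. Without it, I risk mistaking good enzyme for dead enzyme. Purified rat APOBEC1 fusions lacking cofactors can lose all Sanger-detectable editing at 75 mM NaCl or at 25 °C. That comes from one nanobody fusion on one RNA, and labs disagree, so I need to find the limits for our protein A/G version.

Beside the first chamber run, I'll set up overnight tubes with 1.2 µM enzyme, 0.1 µM RNA and 2 U/µL RNase inhibitor. I need duplicates at 20, 75 and 150 mM NaCl at 37 °C, at 20 mM and 25 °C, and without enzyme. Those totals must include the storage salt. RT-PCR and Sanger sequencing will show which conditions work.

In the chamber, I'll bind for 1 hour on ice in PBS-based buffer, titrating around 1 µg/mL because too much or too little can cost specificity. Six cold washes in PBS with Tween-20 come next, then two in cold editing buffer. I must flush the tubing too, since leftover PBS adds salt. Editing gets 16 hours in 20 mM Tris pH 7.5, 20 mM NaCl, 5 mM DTT and 0.2 U/µL inhibitor, with the chamber itself at 37 °C.

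Cold PBS probably limits early editing, but nobody has established that it stops it entirely or improves specificity. Since timing matters here, I'll deep-sequence a sample stopped straight after loading.

For analysis, I'll retain clusters present in three replicates and subtract buffer-only ones, accepting that I can lose over nine-tenths, possibly including real sites. Background will remain, so I also need a chamber without primary antibody.

If the warm, low-salt tubes fail, I'll investigate protein, RNA and primers. If salty or cool tubes edit, I won't use that variable as a brake. Otherwise, I'll go ahead with the switch and let the stopped sample decide what I claim about timing.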